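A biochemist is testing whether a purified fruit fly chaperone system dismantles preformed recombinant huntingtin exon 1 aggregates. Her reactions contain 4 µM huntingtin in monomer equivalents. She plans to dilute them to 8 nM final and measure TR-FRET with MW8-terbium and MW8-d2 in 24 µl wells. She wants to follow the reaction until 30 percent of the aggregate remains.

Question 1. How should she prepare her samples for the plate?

She should raise the final concentration to about 600 nM, so that 30 percent remaining still represents 180 nM. This assay works from roughly 40 nM to a few micromolar. At 8 nM, untreated and dismantled aggregates would both probably read as blank. Such dilute samples require washed electrochemiluminescence, which reaches picomolar levels.

Question 2. What goes into each well?

She dilutes the resuspended reaction to 1.2 µM in buffer with albumin and Tween-20, then mixes 12 µl with 12 µl antibodies. Scaling 1 ng donor and 10 ng acceptor by 24/6 gives 4 ng MW8-terbium and 40 ng MW8-d2. After one hour at room temperature, she reads at 665 and 615 nm.

Question 3. How does she confirm her choice?

Because the window rests on limited evidence, she titrates aggregates twofold from 2 µM to about 20 nM in matching buffer. Her starting point should lie in the proportional region, and 180 nM should be several times the concentration giving the blank mean plus three standard deviations. Uncleaved fusion and cleaved Q16 check specificity.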